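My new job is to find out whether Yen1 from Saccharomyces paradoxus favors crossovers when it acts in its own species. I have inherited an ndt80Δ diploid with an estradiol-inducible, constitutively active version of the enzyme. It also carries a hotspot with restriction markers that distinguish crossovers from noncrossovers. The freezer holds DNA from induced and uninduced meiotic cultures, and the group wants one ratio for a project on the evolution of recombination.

The natural first move is to blot the frozen DNA and subtract uninduced from induced. But arrested S. cerevisiae cells keep making double-strand breaks, and I should assume this relative does too. Those breaks feed young intermediates that mature into noncrossovers. If Yen1 cuts them first, I will subtract noncrossovers that the induced cells never made by that route. That explanation is inferred, but the distortion can make an even split look like almost pure crossing over.

I need junctions to form normally and breakage to end before Yen1 appears. Removing Sgs1 throughout meiosis would lower the background, but it would also impair formation of the junctions I want to test. This is my plan.

1. I will tag Rec104 with FRB and add RPL13A-FKBP12, fpr1Δ and a rapamycin-resistant TOR1 allele, so that rapamycin pulls this break-forming protein out of the nucleus.
2. I will stain Zip1 to find when 80–85% of cells are fully synapsed. The usual seven hours may not transfer between species.
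3. At that point, I will split the culture between 1 µg/mL rapamycin and vehicle.
4. I will use a pilot to learn when breaks approach background and junctions and both products level off, starting with an hour. This matters most. Noncrossovers should keep climbing only with vehicle. If they climb with rapamycin, I will check depletion and wait longer.
5. I will then take baseline samples, split each culture between 4 µM β-estradiol and vehicle, and sample for four more hours.
6. I will measure junctions in psoralen-crosslinked DNA and products as percentages of lane signal. Two-dimensional gels should show mostly interhomolog double junctions that vanish as products appear.
7. For the culture given both drugs, I will divide the rise in crossovers from baseline by the rise in noncrossovers.

A value near one will indicate little bias. It will describe accumulated junctions at one hotspot, leaving Yen1's contribution to normal meiosis open.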